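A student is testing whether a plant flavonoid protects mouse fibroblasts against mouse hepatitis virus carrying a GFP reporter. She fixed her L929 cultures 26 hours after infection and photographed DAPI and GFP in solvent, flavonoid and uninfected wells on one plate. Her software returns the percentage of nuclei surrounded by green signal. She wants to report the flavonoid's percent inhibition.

These images arise from a sequence of events. Infected cells turn green, fuse with their neighbours and die, rapidly losing GFP as they do. By about a day, some syncytia can remain on the plate as dark clusters of nuclei.

**1. Why might her software understate protection?**

It calls every nucleus in a dark syncytium uninfected. Solvent wells probably contain the most, because their infection has progressed furthest. Suppose 80% of their nuclei were in infected cells, but a quarter of those were dark. Against a treated well with 40% infection, all green, she would calculate about 33% inhibition when the truth was 50%. Checking cell number might not warn her, because the nuclei are still there.

**2. How should she score the images?**

She should segment DAPI without discarding large clumps, then measure GFP area using uninfected wells to set the threshold. The essential addition is finding syncytia from DAPI alone, by merging neighbouring nuclei and keeping large clusters. Her distance and size settings should capture hand-marked syncytia, green or dark, and almost nothing in uninfected wells of equal density.

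She then reports nuclei, GFP area, syncytium count and cluster area per imaged area. For one score, she takes the fraction of nuclei inside either mask, counting each once, or uses DAPI area throughout if nuclei cannot be separated. Inhibition for each infection measure is 100 × (solvent − flavonoid) / (solvent − uninfected), using that plate's control means.

**3. What would make her answer convincing?**

Both GFP and syncytia should fall while cell number holds. The bias has no established size, so she should overlay the masks and measure the dark share per condition. Her repeat should include remdesivir and uninfected flavonoid wells to check for clumping. Since detached cells are unrecoverable, she should fix at or just before the GFP peak, located by a time course with GFP, brightfield and a death marker.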